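Laser striping is meant to reveal which proteins gather at damaged DNA. I've been reading that a tagged splicing factor, expressed sparingly, may barely gather at all, yet appears when splicing is blocked. Probably most of its molecules are otherwise employed. My general note is that an assay sees only the protein left available to it.

Now for my own job.

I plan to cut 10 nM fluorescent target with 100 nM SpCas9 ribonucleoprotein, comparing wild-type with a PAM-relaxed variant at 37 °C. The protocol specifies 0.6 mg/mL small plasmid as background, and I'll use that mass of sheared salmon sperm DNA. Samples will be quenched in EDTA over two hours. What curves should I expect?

I'm changing what else can occupy a fixed amount of protein. The more a rival holds, the less reaches the intended site, and weight needn't measure holding power. Cas9 is my splicing factor, the target my laser stripe, and background DNA probably its other employment. Borrowing the plasmid expectation could make me condemn good enzyme.

The analogy can't tell me which DNA is worse, but that is known: sheared genomic DNA inhibits far more at equal mass. Wild-type should rise nearly as promptly as with plasmid, but with a fast phase covering only about a fifth of the target. The variant should stay at baseline. I'll titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, fit amplitudes alongside rates, and compare enzymes where both give product.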